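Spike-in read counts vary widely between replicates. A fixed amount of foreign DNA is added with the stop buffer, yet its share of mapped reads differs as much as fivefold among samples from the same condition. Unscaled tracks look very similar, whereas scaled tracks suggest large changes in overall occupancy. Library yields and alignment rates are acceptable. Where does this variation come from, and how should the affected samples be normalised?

Fivefold differences within one condition are almost certainly technical, so I would drop spike-in scaling for the whole comparison. The likely sources, in order, are:

1. Cell input or digestion varies, changing how much sample DNA competes with the spike-in. Match cell numbers after washing and time digests precisely.
2. Spike-in delivery varies. Use one well-mixed stop buffer master mix.
3. Counts are too low or size selection is uneven. Aim for at least 10,000 spike-in reads and keep bead ratios identical.

Compare counts and fragment sizes first. Shifted sample sizes alone suggest digestion, while shifted spike-in sizes implicate cleanup.

Use counts per million for tracks, and DESeq2 or edgeR normalisation on raw peak counts for testing. This measures relative changes only. To establish a global shift, repeat with a fixed proportion of foreign cells carrying a suitable target, added before permeabilisation.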